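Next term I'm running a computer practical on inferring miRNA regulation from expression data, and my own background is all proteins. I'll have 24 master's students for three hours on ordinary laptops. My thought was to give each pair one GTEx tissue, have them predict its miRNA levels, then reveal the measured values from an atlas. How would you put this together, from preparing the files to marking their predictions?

I'd have them predict ranks, since target depletion reflects miRNA abundance only loosely. Prepare GTEx median TPMs, a TargetScan site count matrix with UTR lengths, and miRNATissueAtlas values summed by seed family. Pilot twelve matching tissues, including liver (miR-122), muscle (miR-1) and brain (miR-124).

Supply small CSVs and a base R script that centres log expression across tissues, then regresses it on site count and UTR length for each family. Strongly negative slopes suggest activity. Centre the logged atlas values too, so both measure tissue enrichment.

Allow 30 minutes for introduction, 30 for a worked example, 60 for analysis and 60 for the reveal and discussion.

Collect each pair's top five beforehand and score overlap with the atlas top ten, but mark mainly on reasoning, because some tissues are much harder.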